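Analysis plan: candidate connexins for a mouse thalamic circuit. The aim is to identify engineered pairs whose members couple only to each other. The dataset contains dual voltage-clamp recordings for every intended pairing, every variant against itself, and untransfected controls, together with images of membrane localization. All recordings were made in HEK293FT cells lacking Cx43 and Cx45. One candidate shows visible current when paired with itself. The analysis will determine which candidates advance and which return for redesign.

Self-coupling warrants a second opinion when it has been seen only in Xenopus oocytes, because it may not carry over to a mammalian host. These recordings already come from mammalian cells with native coupling removed. We will therefore take them at face value.

For each cell pair, we will extract junctional current at the largest voltage difference. Each condition will be compared with untransfected controls by a rank-sum test, with correction for multiple comparisons. We will report the estimated excess current and its confidence interval, having specified the largest leak the circuit can tolerate.

Any variant whose current against itself exceeds background will return for redesign. This includes the candidate already noted, if the comparison confirms its current, and no retest in another host is needed.

A pair will advance if its members reach the membrane, couple to each other, and individually remain at background with intervals below the leakage limit. Inconclusive conditions will receive more recordings. Advancing pairs will be checked against Cx36 and Cx43 before verification in mice.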